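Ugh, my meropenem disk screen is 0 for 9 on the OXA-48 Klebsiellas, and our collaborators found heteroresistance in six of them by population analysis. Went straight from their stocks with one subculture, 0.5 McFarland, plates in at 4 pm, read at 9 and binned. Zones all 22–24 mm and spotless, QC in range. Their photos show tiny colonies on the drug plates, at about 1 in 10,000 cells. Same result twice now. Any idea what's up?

My best bet is that you're binning the plates before the subpopulation shows. Your 4 pm to 9 am is 17 hours, which is fine for routine zones, but OXA-48 producers can need about 40 hours to show colonies inside a meropenem zone, so your nine are still undetermined. Population analysis plates are often read at 48 hours, and their colonies were tiny even at their reading time. Measure zones as usual, then reincubate and look again at 24 and 40 to 48 hours, with the lid off, angled light and a magnifier.

Next is the number of cells. A swab from a 0.5 McFarland suspension puts down very roughly ten million, so at 1 in 10,000 you'd expect dozens of resistant cells within a zone that size. However, only those near the edge may meet a concentration they can tolerate. Ask which concentration and reading time gave that frequency, and whether it applies to all six. A heavier lawn improves your odds, although its zones won't be valid for susceptibility reporting.

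Third, disks simply miss a good deal of heteroresistance, even with perfect technique and QC. Loss of the phenotype is unlikely after just one subculture.

To separate these, take two of their positives and one negative, and set up disks on 0.5 and 2 McFarland lawns. From the same 0.5 suspensions, spread 100 µL of neat, 1:10 and 1:100 onto fresh agar at their meropenem concentration, with further dilutions on plain agar for a total count. Keep everything, including your susceptible QC plate, for 48 hours, bagged to prevent drying. At their frequency, the 1:10 plate should give around 150 colonies.

Late colonies on the standard lawn point to timing, and colonies only on the heavy lawn point to inoculum. If only the drug agar works, use that as your screen. If nothing grows on it, compare media and protocols, and check that your cultures still carry the OXA-48 gene. A QC zone that stays clear argues against drug decay alone, but still restreak any late colonies on fresh meropenem agar beside the parent, since local breakdown by OXA-48 could let ordinary survivors through.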